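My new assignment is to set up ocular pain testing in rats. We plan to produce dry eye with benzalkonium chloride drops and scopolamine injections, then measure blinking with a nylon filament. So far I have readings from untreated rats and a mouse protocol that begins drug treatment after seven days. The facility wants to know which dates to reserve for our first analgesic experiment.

I cannot assume a week is enough. Guinea pigs on these agents are nearly numb around day 10, sometimes with ulcers, but turn hypersensitive by day 21 while dosing continues. An early baseline could capture the opposite of what I need.

That evidence comes from one laboratory, and rats may differ. I will first book at least three weeks of continuous induction, with saline controls, serial filament and slit-lamp examinations, and agreed humane endpoints. Our baseline will fall where acute injury has subsided, dryness persists and sensitivity exceeds controls. Induction will continue throughout treatment.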